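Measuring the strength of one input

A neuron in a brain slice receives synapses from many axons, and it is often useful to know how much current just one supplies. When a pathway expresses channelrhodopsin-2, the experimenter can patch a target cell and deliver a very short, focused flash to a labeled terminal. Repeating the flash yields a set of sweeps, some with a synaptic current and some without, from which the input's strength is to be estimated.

Although minimal power seems safest, light-evoked release need not be all-or-none. Near threshold, successes may arrive late, scatter in time and resemble miniature currents, reaching only about two-fifths of full size. Therefore, isolate the fiber by keeping the spot small, and construct a recruitment curve for every terminal. Increase pulse energy until success amplitude and failure rate are both steady and timing is sharp, then average successes at the lowest such energy. Findings vary among laboratories, so compare threshold and plateau responses in your own preparation.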